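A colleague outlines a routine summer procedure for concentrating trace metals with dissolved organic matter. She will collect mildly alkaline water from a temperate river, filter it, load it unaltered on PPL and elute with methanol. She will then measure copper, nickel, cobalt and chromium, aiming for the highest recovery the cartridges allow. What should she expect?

She should expect about half the copper and nickel, a quarter of the cobalt and a small fraction of the chromium that loading at pH 2 would give. Leaving the water unaltered costs yield here, although recovery is partial either way. She should confirm the gain for each element with replicates of one water at both pH values, each with its own blanks. I recommend acidifying the filtrate to pH 2 with trace-metal-grade HCl and describing the product as PPL-extractable metal at that pH, with no claim about native complexes.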